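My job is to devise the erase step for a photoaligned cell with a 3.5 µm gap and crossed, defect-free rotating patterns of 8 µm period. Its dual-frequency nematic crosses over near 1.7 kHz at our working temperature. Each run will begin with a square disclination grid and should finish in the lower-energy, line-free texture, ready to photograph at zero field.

This means getting out of a metastable state for good. Merely overpowering such a state can let it reassemble afterwards, probably because its framework was never destroyed. If I just stand the director up with a low-frequency field, parts of the grid can come back, and I might wrongly decide that the pattern requires them.

Low-frequency drive is unreliable by itself, so I need to destabilize the lines beforehand. Strong fluctuations near the crossover do that, although I can't be sure what causes them in this cell. I'll set 8 Vrms and sweep from 5 kHz to 1 kHz over tens of seconds, watching for breakup and going more slowly if lines survive. Then I'll stay at 1 kHz until the cell is mostly vertical and line-free, switch off, and check for grid patches without polarizers once it relaxes.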